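Biological switches seldom turn fully off, and a small remainder matters when its source is abundant or the readout sensitive.

Pore mutants of ORAI calcium channels, for example, can flatten the standard calcium entry assay while cells go on producing calcium spikes. An undetectable trickle probably keeps their internal stores supplied, and the spikes appear not to need the channel.

Likewise, plant cells with an inducible gene for making the hormone auxin can express enough without inducer to boost their growth into callus. The supposed negative control is already responding, which hides the gene's benefit. Keep both in mind when bringing us a request like this one.

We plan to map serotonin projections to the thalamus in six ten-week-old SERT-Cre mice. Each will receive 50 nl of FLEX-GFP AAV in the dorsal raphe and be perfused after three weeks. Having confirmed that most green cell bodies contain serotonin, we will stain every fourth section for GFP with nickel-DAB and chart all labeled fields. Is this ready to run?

The plan relies on a construct staying silent in every unintended cell that receives it. With many such cells and strong amplification, slight activity becomes visible. The unrecombined vector is your uninduced auxin gene, and nickel-DAB, like the spiking assay, can respond to very little. Non-serotonergic neurons outnumber serotonergic ones here about two to one, so their axons could inflate your map or, by converging, add a false target.

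Please amend the staining first. Cre-dependent vectors leak, and convincing cell bodies cannot vouch for an individual fiber. Roughly 1–10% of labeled ascending axons can be non-serotonergic, although FLEX leak is less well quantified than lox-stop-lox leak. Incubate a reserved series with chicken anti-GFP (1:1,000), goat anti-serotonin transporter (1:5,000) and rabbit anti-serotonin (1:5,000) for 48 hours at 4°C. Take confocal stacks of each candidate field, and chart it only if transporter or serotonin staining tracks the GFP axons themselves.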